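A parasitologist would naturally assume that a protein tagged for destruction works normally until destruction is triggered. In Toxoplasma, however, a kinase carrying a fluorescent protein and a degradation tag can already support gliding poorly, probably because of their bulk. Removing it then makes no further difference, and it appears dispensable.

In general, a tag can eliminate the very activity that an experiment sets out to vary.

Exercise

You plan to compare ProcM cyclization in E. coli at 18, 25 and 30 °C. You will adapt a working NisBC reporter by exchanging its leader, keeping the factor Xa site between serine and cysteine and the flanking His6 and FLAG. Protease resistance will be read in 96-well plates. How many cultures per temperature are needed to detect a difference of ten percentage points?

Solution

No number is justified yet. The reporter, like the kinase, carries additions that may suppress the baseline, and changing temperature corresponds to triggering destruction. With every group at background, you would conclude that temperature is irrelevant, however many cultures you grew.

Tags form part of a synthetase's substrate. Despite the correct leader, ProcM can fail on a FLAG reporter that NisBC handles well. The remedy here concerns composition more than size: the more neutral HA can restore cyclization, probably because it lacks FLAG's dense charge. Pilot HA/His6 beside FLAG/His6, with and without ProcM. Choose a construct with resistance well above background, and calculate the replicate number from its variation between cultures.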